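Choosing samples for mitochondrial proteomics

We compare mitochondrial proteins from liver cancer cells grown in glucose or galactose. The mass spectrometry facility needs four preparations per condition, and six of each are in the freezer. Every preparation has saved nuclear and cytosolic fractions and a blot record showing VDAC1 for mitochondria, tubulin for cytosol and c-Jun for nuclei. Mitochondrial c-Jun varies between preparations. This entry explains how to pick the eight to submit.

1. Leave c-Jun out of the ranking. Like Jun-D, it also localizes to mitochondria in some human cells, so favoring weak bands could discard clean samples and select for a biological difference.
2. Blot equal protein from all saved fractions for histone H3, because this structural protein reports chromatin carryover.
3. Require strong H3 in each nuclear lane, since failed detection would resemble purity.
4. Submit preparations with enriched VDAC1, faint tubulin and no more than a trace of H3 after long exposure. These qualify even when c-Jun is prominent.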